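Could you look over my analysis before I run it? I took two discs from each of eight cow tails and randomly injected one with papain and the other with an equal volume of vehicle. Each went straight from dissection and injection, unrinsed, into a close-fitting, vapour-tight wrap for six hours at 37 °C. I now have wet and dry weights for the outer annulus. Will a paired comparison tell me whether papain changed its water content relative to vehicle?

Yes, it will. Fresh, day 0 discs become necessary when controls can swell in medium, making unchanged treated tissue look dehydrated. Labs report that effect inconsistently, so check for it if you move to bath culture. Your wrapped discs had no bath to draw water from, and both groups received equal injections.

Calculate water (%) = 100 × (wet − dry)/wet, subtract vehicle from papain within each tail, and report the mean difference with its confidence interval. Read that as the effect of papain over six hours.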